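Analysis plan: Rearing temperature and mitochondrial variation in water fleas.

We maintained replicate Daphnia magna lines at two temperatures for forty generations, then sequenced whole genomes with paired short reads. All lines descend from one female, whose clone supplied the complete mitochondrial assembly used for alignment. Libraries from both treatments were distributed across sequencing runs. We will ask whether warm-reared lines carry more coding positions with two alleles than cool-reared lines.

Align every line to the founder assembly and call variants under one set of rules. We will retain deduplicated, properly paired primary alignments with mapping quality above 30, and require base quality of at least 20, depth of at least five and a minor allele fraction of at least 0.15.

A single reference can exaggerate mixed calls when samples come from maternal lineages distant from it, as could happen with water fleas collected on different continents. Such samples need references from their own lineages. Here the assembly represents the recent maternal ancestor of every line, so neither treatment is appreciably farther from it, and one mapping is sufficient.

We will count mixed sites over coding positions callable in all lines and compare temperatures by a rank test, treating each line as one replicate. Outliers will be examined for contamination, and results will be given with and without them. Calls shared by many lines will be checked as possible founder variants or nuclear copies before being described as new mutations.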